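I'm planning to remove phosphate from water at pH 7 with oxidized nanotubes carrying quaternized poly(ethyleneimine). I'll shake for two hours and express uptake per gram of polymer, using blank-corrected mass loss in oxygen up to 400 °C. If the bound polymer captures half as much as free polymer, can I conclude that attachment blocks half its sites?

Your denominator treats everything lost as one material. Anything else leaving with it, unmatched in the blank, enlarges that figure. Pollutant measurements in silicone samplers swell similarly, because absorbed tissue fat brings its own pollutants along.

Here the stowaway would be tube carbon, so even fully accessible polymer could look half blocked. You couldn't draw that conclusion.

Once coated, the tubes probably burn unusually early, and polymer can be overestimated two- to threefold. Get CHN nitrogen values for the washed, dried sorbent, the uncoated tubes and your exact polymer. The polymer fraction is (N_sorbent − N_tubes)/(N_polymer − N_tubes). Recalculate uptake on that basis before interpreting any shortfall.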